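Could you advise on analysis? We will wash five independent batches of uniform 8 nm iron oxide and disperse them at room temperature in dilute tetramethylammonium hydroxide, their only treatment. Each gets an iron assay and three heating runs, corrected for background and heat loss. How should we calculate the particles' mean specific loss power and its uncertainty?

Most people would ask about heat escaping from the vial, but you already correct for it.

Converting all the iron into particle mass is the subtler assumption, since a sum overstates one ingredient whenever others contribute. After warm citric acid treatment, about half the iron can be in etched complexes and fragments that hardly heat, and the particles are underrated unless their mass comes from magnetometry.

This requires something to attack the cores. Yours are washed and then see only cool, dilute base, which does not etch iron oxide, so total iron represents them adequately. Divide each run's power by the iron in the vial, average within batches, and report the mean and confidence interval of the five batch values in watts per gram of iron.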